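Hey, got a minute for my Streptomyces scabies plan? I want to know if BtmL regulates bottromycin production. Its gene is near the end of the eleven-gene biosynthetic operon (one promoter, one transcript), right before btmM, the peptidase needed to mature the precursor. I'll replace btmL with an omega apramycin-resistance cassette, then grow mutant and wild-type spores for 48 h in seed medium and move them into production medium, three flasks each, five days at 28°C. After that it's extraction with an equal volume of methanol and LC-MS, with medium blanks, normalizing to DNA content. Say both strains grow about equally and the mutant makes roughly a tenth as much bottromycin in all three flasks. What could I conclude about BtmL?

A tenfold drop with equal growth would be a real phenotype, so the question is which part of the procedure caused it. The omega cassette does more than confer apramycin resistance. It is built with transcription terminators and translation stops on both flanks, so it blocks read-through in either orientation. With one promoter and one transcript, placing it in btmL cuts off btmM, the peptidase needed to mature the precursor. The mutant would therefore lack BtmL and be severely depleted of BtmM. That alone could explain the whole drop, with a little read-through or cryptic transcription accounting for the remaining tenth. Replicate flasks, blanks and DNA normalization cannot reveal this.

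Apramycin itself could affect production if it were kept only in the mutant's cultures, but a stable replacement needs no continued selection, so it can be omitted. Methanol extraction might recover bottromycin incompletely, but both strains receive the same treatment, and a tenfold difference in recovery between similarly grown cultures is implausible.

An unrelated mutation acquired during construction is also possible in Streptomyces. It would have to cut production sharply while sparing growth, which is much less likely than the polarity built into the cassette.

The result would show only that this insertion lowers bottromycin production. It would not establish that BtmL regulates production, or even contributes to it, because a large drop is expected even if BtmL does nothing. The better construct is an unmarked, in-frame btmL deletion that preserves the btmM ribosome-binding site, with btmM expression checked by RT-qPCR. The existing design could also be tested by supplying btmL and btmM separately at an integration site, where rescue by btmM alone would identify polarity. If a nonpolar deletion lowers production and btmL restores it, BtmL contributes, although calling it a regulator would still require evidence that it changes expression of the pathway.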